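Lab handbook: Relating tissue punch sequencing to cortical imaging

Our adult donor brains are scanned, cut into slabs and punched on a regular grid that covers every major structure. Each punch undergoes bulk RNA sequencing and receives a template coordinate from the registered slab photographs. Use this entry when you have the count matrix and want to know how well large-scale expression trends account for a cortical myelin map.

Most people begin by filtering for cortical punches. That discards the contrasts between structures that can define axes running through the relatively uniform cortex.

1. Retain punches from the entire brain. Log-transform library-normalized counts and correct donor effects across structures together, since separate normalization erases those contrasts.
2. Fit partial least squares from centered expression to standardized (|x|, y, z). This rewards covariance with position, so distinctive structures can help. Folding x pools the hemispheres.
3. Cross-validate the component count, expecting about three. Hold out whole donors too, to check generalization.
4. Refit on every punch, and only now extract cortical scores, because the axes are already fixed.
5. Interpolate scores onto the surface, average scores and myelin in identical parcels so that they correspond, and regress myelin on all components.
6. Run spin tests and a coordinates-only baseline, because smooth maps can agree through position alone.
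7. Bootstrap the R² difference from a cortex-only fit. The benefit has support from just one atlas and needs checking on our punches.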